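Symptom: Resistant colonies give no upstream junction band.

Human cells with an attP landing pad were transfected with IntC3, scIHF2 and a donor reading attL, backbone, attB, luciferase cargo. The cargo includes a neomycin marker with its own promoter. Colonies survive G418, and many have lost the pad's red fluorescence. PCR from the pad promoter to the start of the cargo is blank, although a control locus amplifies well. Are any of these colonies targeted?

They may be. Offered both sites, IntC3 tends to join attP to attL and insert the whole plasmid, leaving your primers a backbone apart. Redraw the locus with the donor opened at attL: promoter, attP, backbone, attB, cargo, attL, reporter. Run promoter-to-backbone and cargo-end-to-reporter PCRs. Alongside them, run your original pair and a backbone-to-reporter pair to distinguish whole-plasmid attB entry from insertion of a backbone-free circle. Evidence for this preference is narrow, so sequence both junctions before assigning a route to any clone.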